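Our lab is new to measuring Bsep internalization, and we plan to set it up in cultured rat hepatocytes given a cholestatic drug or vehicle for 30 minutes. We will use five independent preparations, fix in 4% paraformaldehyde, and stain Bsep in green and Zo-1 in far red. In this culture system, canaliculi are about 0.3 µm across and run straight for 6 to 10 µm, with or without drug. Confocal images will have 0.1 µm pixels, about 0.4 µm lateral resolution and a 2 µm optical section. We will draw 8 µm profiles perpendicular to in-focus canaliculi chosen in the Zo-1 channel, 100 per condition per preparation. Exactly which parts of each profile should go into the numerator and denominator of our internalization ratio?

The natural choice is to call everything between the two Zo-1 peaks canalicular and everything outside internalized. However, your junctions will be about 0.3 µm apart, below your 0.4 µm resolution, so expect one merged ridge. The 0.1 µm pixels cannot separate them. Zo-1 can give you a centre, but the boundaries must come from distance.

Treating object and blur as roughly Gaussian, canalicular Bsep will have a full width at half maximum of about √(0.3² + 0.4²) = 0.5 µm. Intensity therefore halves at 0.25 µm from the centre, falls to (1/2)⁴, or 6%, at twice that distance, and to (1/2)⁹, or 0.2%, at three times. A numerator starting at the anatomical edge would count much membrane signal as internalized. Starting at 0.8 µm largely avoids this, although real optical tails will be somewhat stronger.

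Could fixed windows mistake dilation for internalization? Your width is unchanged by drug, so that is excluded, and the straight runs make it unlikely that a perpendicular profile recrosses the same canaliculus. The 2 µm section does include vesicles above and below the lumen, and vesicles just beside the membrane will be unresolved. Both will count as canalicular, so the ratio measures resolvable redistribution rather than the true fraction internalized.

Set zero at the fitted centre of the Zo-1 peak. Use the summed Bsep intensity from −4.0 to −0.8 µm and from +0.8 to +4.0 µm as the numerator, and the summed Bsep intensity from −0.5 to +0.5 µm as the denominator. Leave the intervening strips out of both. Average the profile ratios within each condition and preparation, then compare drug with vehicle as five pairs.

I expect internalization to raise this ratio. I am confident about centring on one peak, but less sure of the effect size, which depends on how far Bsep travels in 30 minutes.

Take two precautions. Subtract background measured in cells stained without primary antibody, because the wide numerator magnifies any offset. Also, blind to treatment, reject profiles that cross another Zo-1 ridge or leave the cells.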